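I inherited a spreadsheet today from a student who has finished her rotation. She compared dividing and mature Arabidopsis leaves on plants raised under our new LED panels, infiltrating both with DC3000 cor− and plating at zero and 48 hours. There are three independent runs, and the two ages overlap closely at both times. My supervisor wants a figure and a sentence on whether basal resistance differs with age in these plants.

Could the bacteria have flattened a real difference? I would worry about that with wild-type DC3000, whose coronatine probably hides mature leaves' advantage by weakening salicylic acid defenses. But she used cor−, so there was no coronatine to do it. The ordinary analysis will serve.

I'll plot log₁₀ CFU/cm² and estimate the young-minus-mature difference, blocking by run. Published experience is uneven, so I'll check that her runs tell the same story. If the confidence interval sits tightly around zero, I'll write that this assay detected no age difference in basal resistance.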